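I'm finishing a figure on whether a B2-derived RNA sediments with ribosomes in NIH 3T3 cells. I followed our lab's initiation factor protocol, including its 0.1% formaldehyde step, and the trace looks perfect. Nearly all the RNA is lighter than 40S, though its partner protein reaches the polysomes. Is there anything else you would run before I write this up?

Yes, try much stronger fixation, since 0.1% can let a labile RNA detach from perfectly good polysomes. Compare 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature. Quench with glycine, add lysis buffer and sonicate on ice for five 10-second bursts. The fixed polysomes will survive.

Plot the RNA's share at 40S and heavier against dose. Go up until it levels off or lysis suffers, keeping a dose that still lyses well and tolerating wider peaks. Around 2% is plausible, but evidence across RNAs is thin, so trust your curve.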